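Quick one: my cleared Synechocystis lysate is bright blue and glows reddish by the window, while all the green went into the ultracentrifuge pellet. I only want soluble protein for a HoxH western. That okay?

Yes, that's just what a good Synechocystis soluble fraction looks like. The blue is phycocyanin and allophycocyanin, which are water soluble and fluoresce red once they can no longer pass energy to the photosystems. The chlorophyll stays with the thylakoid membranes, so a green pellet means the spin worked.

Go ahead with the supernatant. I'd load 20 µg per lane on a 10 or 12% SDS gel after five minutes at 95 °C in reducing sample buffer, and look for HoxH at roughly 53 kDa. The abundant phycobiliprotein subunits run at around 15 to 20 kDa, well clear of it. They do absorb near the Bradford wavelength, so include a sample blank without dye if the diluted extract is still visibly blue.

Chemiluminescence is the easiest detection method here, because the pigments stay attached to their proteins and can show up in red fluorescence channels. If you use a fluorescent secondary, choose the 800 nm channel or trim off the blot below 25 kDa. A Ponceau image before blocking will do as a loading check.

Freeze the pellet rather than binning it, since some Hox complex associates with the thylakoids. If your signal is weak, or you want to compare total HoxH between strains or conditions, resuspend it to the original lysate volume and run an equal volume alongside the supernatant.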